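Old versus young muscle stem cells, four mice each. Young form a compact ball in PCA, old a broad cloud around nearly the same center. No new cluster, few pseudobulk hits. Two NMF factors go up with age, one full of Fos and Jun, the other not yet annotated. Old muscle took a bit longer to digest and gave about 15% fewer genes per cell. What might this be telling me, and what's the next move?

The broad cloud could mean that old cells drift in individual directions, which pseudobulk would average away. First exclude handling, though: Fos/Jun is the classic dissociation signature, and fewer detected genes also adds scatter.

Downsample to equal UMIs and cell numbers, remove dissociation genes, and compare cells with similar stress scores. Measure distances to each mouse's own centroid, then test four versus four. If the extra spread survives, age-related heterogeneity becomes credible.

The unannotated factor is your best lead if it rises in all old mice independently of depth and Fos/Jun. Check whether its genes are normally silent and fire sporadically, which would suggest loosened repression. If it lacks pathway enrichment and coexpression, it might capture variability itself, though that is speculative in aging muscle. Check whether its top cells are less alike, and its usage tracks each mouse's spread better, than for factors refitted after shuffling each gene across cells.

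Next time, match digestion times and include actinomycin D. RNAscope on snap-frozen muscle for Fos and that factor's top genes would show what exists before digestion.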